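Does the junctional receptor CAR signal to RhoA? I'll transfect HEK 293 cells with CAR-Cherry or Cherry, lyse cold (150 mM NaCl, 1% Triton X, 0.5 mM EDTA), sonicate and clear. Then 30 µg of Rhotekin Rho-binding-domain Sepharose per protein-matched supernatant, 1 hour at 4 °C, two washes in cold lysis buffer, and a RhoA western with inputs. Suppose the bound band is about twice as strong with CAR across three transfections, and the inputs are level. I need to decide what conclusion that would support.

If this result were wrong despite level inputs, where would I look? The beads might retain some GDP-bound RhoA, but Rhotekin strongly prefers the GTP-bound form. With equal beads and equal total RhoA, that background should be similar in both lanes and would shrink the ratio. To create a doubling, CAR would have to make inactive RhoA much stickier, which I have no reason to expect.

Inputs also cannot reveal nucleotide loss after lysis. EDTA without added magnesium loosens RhoA's hold on its nucleotide, so some active protein could be lost during the incubation. However, the cold slows this, and both samples share the buffer, so a weakened signal is much likelier than a reproducible CAR-specific increase. I would include 5 to 10 mM MgCl₂ in the lysis and wash buffers to preserve it.

I would take the result as evidence that CAR-Cherry overexpression increases active, GTP-bound RhoA in HEK 293 cells, by roughly twofold in this assay, without changing total RhoA. That supports CAR acting upstream of RhoA, while leaving open whether the link is direct and whether endogenous CAR does the same at junctions.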